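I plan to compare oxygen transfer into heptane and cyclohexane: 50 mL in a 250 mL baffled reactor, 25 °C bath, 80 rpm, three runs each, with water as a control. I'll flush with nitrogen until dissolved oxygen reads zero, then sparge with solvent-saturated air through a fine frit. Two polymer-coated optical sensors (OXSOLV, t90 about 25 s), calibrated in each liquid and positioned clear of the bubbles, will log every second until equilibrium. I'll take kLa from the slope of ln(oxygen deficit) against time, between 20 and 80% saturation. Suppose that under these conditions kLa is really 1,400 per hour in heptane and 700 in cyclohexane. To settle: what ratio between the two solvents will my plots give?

A wrong ratio could coexist with good calibrations, agreeing sensors and nearly straight plots, because none of these tests whether the sensor keeps pace with the liquid. Water could also look normal if its transfer is slower.

A t90 of 25 seconds implies a first-order time constant of 10.9 seconds, equivalent to about 330 per hour. For lag to be negligible, this time would have to be well below those of the liquids. Yet theirs are only 2.6 seconds for heptane and 5.1 for cyclohexane, so the sensor is the slowest step in both.

Treating liquid and sensor as two lags in series, the heptane reading passes 20% at about 4.7 seconds and 80% at 20.4 seconds. Cyclohexane passes them at about 6.3 and 24 seconds. Dividing ln 4 by each interval gives apparent coefficients of roughly 320 and 280 per hour.

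The plots will therefore give a ratio of about 1.1 instead of 2, making the solvents look almost alike. Fitting both lags would be fragile with the sensor so dominant. Recovering the true ratio calls for a solvent-compatible sensor with a t90 of about a second or less, or a steady-state transfer method.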